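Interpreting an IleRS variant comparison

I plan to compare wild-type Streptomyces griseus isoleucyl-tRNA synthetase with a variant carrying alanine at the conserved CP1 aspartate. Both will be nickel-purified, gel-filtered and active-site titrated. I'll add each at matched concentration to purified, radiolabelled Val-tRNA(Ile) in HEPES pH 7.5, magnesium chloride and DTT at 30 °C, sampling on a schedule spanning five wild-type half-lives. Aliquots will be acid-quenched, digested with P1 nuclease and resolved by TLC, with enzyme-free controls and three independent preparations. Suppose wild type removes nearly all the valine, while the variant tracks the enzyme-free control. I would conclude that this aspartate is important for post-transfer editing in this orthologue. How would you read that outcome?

Picture a molecule of Val-tRNA(Ile) arriving in the tube. Its ester bond immediately begins to hydrolyse slowly at pH 7.5 and 30 °C, so we should ask whether the substrate survives long enough to reveal a difference. The enzyme-free control measures exactly that loss, and editing is normally much faster. Once sampled, the ester is stabilised by acid, and P1 digestion is ordinarily mildly acidic too. Any loss during workup would also affect the control.

Could the variant remove valine and then put it back, appearing inactive? Recharging requires ATP or a supply of valyl-adenylate. We add neither, and gel filtration should remove free nucleotide. Supplying preformed Val-tRNA also means that pre-transfer editing cannot explain the difference. A contaminating hydrolase is an unlikely explanation for the wild-type activity, since it would have to follow wild type, and spare the variant, through three preparations.

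Next we consider whether the variant reaches the assay as a working protein. Gel filtration removes aggregates, and active-site titration lets us match enzymes with functioning synthetic sites. That does not exclude a local disturbance in CP1, or poorer positioning of the tRNA end in the editing pocket. However, both are ways in which the aspartate could be important for editing, and the proposed conclusion does not claim that it performs the chemistry.

Finally, five half-lives takes wild type to about 97% completion. A variant retaining a tenth of that rate would remove roughly 30% of the valine, which should be visible. A much slower variant could merge with the background, so the result indicates a large defect without establishing zero activity.

I would go ahead as planned and read the outcome as you do: this aspartate is important for post-transfer editing in this orthologue. I am confident that the risk of an artefact producing this pattern is low.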